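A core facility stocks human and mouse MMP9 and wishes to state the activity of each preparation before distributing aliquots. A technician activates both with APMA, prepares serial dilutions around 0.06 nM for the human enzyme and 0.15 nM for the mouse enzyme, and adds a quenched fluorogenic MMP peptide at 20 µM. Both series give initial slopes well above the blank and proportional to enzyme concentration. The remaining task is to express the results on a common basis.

The standard normalization is appropriate. For each preparation, subtract the blank slope from the sample slope and divide by enzyme concentration. Such comparisons can mislead when only one enzyme detectably cleaves the substrate, as appears from sparse evidence to happen with human DQ-collagen IV, on which active mouse MMP9 at 1 nM can look inert. The facility's substrate is a peptide that both enzymes plainly cleave, so no change of assay is needed. The normalized rates can be compared directly and recorded as the activities of these preparations on that peptide.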